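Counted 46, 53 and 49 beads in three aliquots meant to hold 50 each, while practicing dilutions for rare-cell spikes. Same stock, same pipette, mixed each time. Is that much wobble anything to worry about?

No, that's nothing to worry about. Beads land in each aliquot at random, so even perfect pipetting gives a standard deviation of about the square root of the mean. For a target of 50, that's roughly 7 beads, and about 95% of aliquots should fall between 36 and 64. Yours average 49.3 with a standard deviation of 3.5. That's tighter than expected, which happens easily with three counts, so don't be alarmed by a 40 or 60 next time.

Keep your technique as it is. When you move on to cells, a few habits will help:

- Mix gently just before every aliquot, since cells settle quickly, and use buffer with about 0.5% BSA to limit sticking.
- Count three to five matching aliquots alongside each spike, and calculate recovery from their mean instead of the nominal number.
- For spikes of about ten cells or fewer, count the actual droplet under the microscope or pick cells individually, because random variation reaches 30% or more.

I'd only investigate if counts repeatedly fell outside that range or drifted steadily across a series.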